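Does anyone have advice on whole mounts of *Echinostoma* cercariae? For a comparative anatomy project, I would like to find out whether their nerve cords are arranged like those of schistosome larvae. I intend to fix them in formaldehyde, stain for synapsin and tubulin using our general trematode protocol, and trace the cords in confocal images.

**Best answer:** Prepare them without Proteinase K treatment, dropping its SDS and post-fix as well. In *Schistosoma mansoni* cercariae, that treatment degrades synapsin staining and often removes neural tubulin labeling, although protonephridia still stain. Watch for the same in your species, where lost signal could pass for an anatomical difference.

For tubulin, retain your normal fixation. For synapsin, borrow the schistosome recipe. Fix for 2 hours in 4% formaldehyde in artificial pond water, permeabilize in PBS with 1% SDS for 20 minutes, rinse, block and apply the anti-*Drosophila* synapsin monoclonal. Detect with peroxidase-conjugated secondary (1:100, 2 hours at room temperature), wash for 2 hours and develop in fluorescein tyramide (1:50). In *Echinostoma* this is a starting point, so confirm that the neuropil and cords label.

Why is signal lost? Most likely the protease destroys epitopes, but this has not been demonstrated, and the detergent or second fixation might be to blame. A mock lacking only enzyme would implicate the enzyme if it stained well while digested batchmates did not. The answer doesn't change your first move, since omitting the whole treatment covers each possibility. Start with undigested larvae.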